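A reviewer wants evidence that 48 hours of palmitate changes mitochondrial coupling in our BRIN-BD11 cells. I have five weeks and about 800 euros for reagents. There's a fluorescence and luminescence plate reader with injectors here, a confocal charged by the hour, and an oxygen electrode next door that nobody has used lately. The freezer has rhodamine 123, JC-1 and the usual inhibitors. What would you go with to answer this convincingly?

I'd use the oxygen electrode, backed by ATP/ADP on the plate reader. Coupling is the share of respiration used to make ATP, so oxygen consumption answers the reviewer directly, which neither dye can.

Spend week one reviving it. Clean the electrode, replace the membrane and electrolyte, and calibrate at 37°C with air-saturated buffer and dithionite. Start with 2 to 5 million cells per ml in Krebs-HEPES without albumin, adjusting until the slope is well clear of drift.

Over the next three weeks, run five or six independent pairs of palmitate and matched BSA vehicle cultures, treated exactly as in the manuscript. Record at low glucose, then add 16.7 mM glucose, oligomycin at 1 to 2 µg/ml, FCCP in 0.5 µM steps to the maximum rate, and 1 µM each of rotenone and antimycin A. Subtract that final rate throughout. Report coupling efficiency, the fraction of respiration at high glucose that oligomycin blocks, alongside absolute leak and ATP-linked rates per viable cell, since palmitate kills some. Rinse the chamber with ethanol and then water between runs, as inhibitors stick, and alternate the sample order.

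Allow roughly 150 euros for electrode supplies, 450 for a luciferase ATP/ADP kit and the rest for culture and fatty-acid-free BSA. Measure the glucose response in sister wells. Increased leak with a blunted ATP/ADP rise would make a good case for uncoupling, especially if rhodamine 123 on the plate reader shows weaker hyperpolarization to glucose. Don't read coupling from an oligomycin step with that dye, since in quench mode oligomycin may dim the mitochondria themselves and lower the whole-well signal without any hyperpolarization. I'd skip JC-1 and the confocal.

If the electrode isn't stable by the end of week one, borrow Seahorse time or spend the kit money on a phosphorescent oxygen probe such as MitoXpress Xtra, checking first that your reader supports it. That still leaves week five for repeats and writing.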